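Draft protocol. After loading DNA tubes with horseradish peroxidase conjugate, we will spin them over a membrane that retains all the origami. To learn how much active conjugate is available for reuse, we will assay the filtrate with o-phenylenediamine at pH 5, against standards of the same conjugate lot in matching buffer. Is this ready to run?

Comments. A free-catalyst standard can misrepresent a sample whose catalyst sits inside a carrier. Open tubes can show about a fifth of the free activity per origami with this substrate, while well-filled closed cages can show 9–10 times the turnover with ABTS at pH 7.5. Labs differ for unknown reasons, so anyone dosing loaded origami should measure their own ratio.

That mismatch requires origami in the well, and yours stays above the membrane. Sample and standard are the same free molecule in the same buffer, so the plan is ready.

1. Collect the filtrate and record its volume.
2. Measure initial slopes within the standards' range.
3. Read off the concentration and multiply by the volume.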